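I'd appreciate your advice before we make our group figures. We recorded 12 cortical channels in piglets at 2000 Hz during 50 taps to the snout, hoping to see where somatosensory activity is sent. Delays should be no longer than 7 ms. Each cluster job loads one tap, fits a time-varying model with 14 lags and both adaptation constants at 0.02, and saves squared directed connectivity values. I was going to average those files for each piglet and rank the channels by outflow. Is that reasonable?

Yes, go ahead. Your sampling rate and constants would concern me if a single Kalman filter were being fitted to all 50 taps at once. Such a fit can adapt to noise and conceal the driver despite matching the data closely. But each of your jobs sees just one tap, so the averaging you planned already suppresses erratic connections. Your 14 lags also cover the 7 ms you need. There is no reason to downsample or shrink the constants.

Average the files over taps and your chosen band, then add up each channel's outgoing connections. Find the somatosensory channel's peak and measure its advantage over the next strongest channel. Resample piglets to obtain a 95% bootstrap interval for that advantage, which should be wholly positive.

As with any such analysis, confirm that the latency is plausible, that expected recipients stand out from equally distant electrodes, and that modest changes of order and constants preserve the ranking. Mention in the legend that adaptive estimates trail the underlying activity somewhat, and make your figures.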